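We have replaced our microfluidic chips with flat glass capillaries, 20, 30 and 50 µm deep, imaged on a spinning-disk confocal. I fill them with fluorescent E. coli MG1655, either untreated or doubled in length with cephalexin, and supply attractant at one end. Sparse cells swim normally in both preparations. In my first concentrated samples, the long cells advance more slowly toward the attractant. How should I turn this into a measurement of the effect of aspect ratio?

A quick comparison could blame shape for a slowdown caused by adhesion. Cephalexin elongation can strongly increase aggregation through Antigen 43, whatever vessel you use. Clumps could reduce drift and inflate velocity correlations, although the direction and size of the bias are uncertain. Sticking depends on encounters, so neither healthy sparse cells nor normalization rules it out.

Settle this before collecting more movies.

1. Hold both preparations at your top concentration for your longest run, then assess clumping by microscopy or settling. If both remain dispersed, keep your strain.
2. If Antigen 43 causes clumping, move both lengths into a Δflu background.
3. Verify that the untreated mutant reproduces its parent's collective motion and chemotaxis.
4. Verify that the lengthened mutant swims normally and stays dispersed. Persistent clumps may involve another adhesin.

You can then measure the effect of shape.

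5. Cover volume fractions of roughly 0.0005 to 0.1 at each depth. Measure density in the viewing field, and check the gradient with dye.
6. From the Fourier-transformed velocity field, obtain E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with A the image area. The dense peak at q* gives vortex size π/q*. Subtract the dilute E(q*) to get collective amplitude.
7. Measure swimming speed v₀ at every density, because it can double. If you use differential dynamic microscopy, take only the low-q plateau for long cells, since higher q underestimates their speed.
8. Divide drift by motile fraction and v₀², then by that condition's dilute coefficient.
9. Plot the result against amplitude. A shared curve suggests that length acts through collective flow.

Once dispersed, long cells may show weaker collective motion and retain more chemotaxis, with little difference under tight confinement. Evidence across strains is thin, so test that expectation with your depth series, and do not extend it to much longer filaments.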